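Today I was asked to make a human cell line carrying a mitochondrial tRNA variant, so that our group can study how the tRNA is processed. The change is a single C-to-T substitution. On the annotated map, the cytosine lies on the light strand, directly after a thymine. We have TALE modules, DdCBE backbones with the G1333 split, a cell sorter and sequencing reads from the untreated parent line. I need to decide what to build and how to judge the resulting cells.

My biggest decision is which TALE gets which deaminase half. Either assignment can rebuild the enzyme, so choosing by cloning convenience is tempting. However, orientation influences which strand is edited, and a bad choice could make me abandon a usable site.

First, I fix the strand. My cytosine is on the light strand and has the preceding thymine it needs. Codon shortcuts do not apply to a tRNA, so I work from its actual position.

Second, I design two TALEs per side, leaving spacers of 14–20 base pairs with my target near the centre and few other editable cytosines.

Third, I give G1333-C to the TALEs recognizing the opposite strand, which here is the heavy strand. The light-strand TALEs get G1333-N. From the N terminus, each monomer runs mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor.

Fourth, I build the reciprocal too and sequence sorted cells after a week. The rule comes from one mouse line, so I need this check in human cells. I could not rely on it for G1397, zinc fingers or a target at the spacer's edge. In the better orientation, I compare all four TALE pairings by whole mitochondrial genome sequencing, penalizing off-target sites above 5% heteroplasmy. A good pair might edit roughly half the genomes in one round, and I will budget about four rounds to approach homoplasmy.

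Fifth, I divide the mean C-to-T frequency at non-target positions by the same mean in untreated cells. My most active pair may well be my least precise.

Sixth, if that ratio is high, I lower expression. I can insert a hammerhead ribozyme between the stop codon and polyadenylation signal, join the monomers with T2A, or combine them to aim for background. Cloning both halves in one plasmid may require bacterially expressed DddIA. Finally, I remeasure the tRNA edit, since it may fall too.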